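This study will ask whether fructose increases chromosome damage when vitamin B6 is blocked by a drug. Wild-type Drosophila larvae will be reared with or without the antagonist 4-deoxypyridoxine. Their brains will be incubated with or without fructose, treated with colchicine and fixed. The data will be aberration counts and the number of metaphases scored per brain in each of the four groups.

Arrest will be checked before aberrations are compared, because equal colchicine exposure need not produce equal spindle loss. In brains of the pyridoxal kinase mutant dPdxk¹ in 1% glucose, about two fifths of mitotic cells retain spindles. Whether fructose and an antagonist do the same is unknown.

In all four groups, we will look for anaphases and immunostain parallel brains for tubulin. We will report the number of mitotic cells with spindles divided by the total examined.

If spindles survive, we will try 1.7 mM tyrosine throughout incubation in every group. It roughly halves resistance in the mutant, so we will restain to see whether it helps here. We will also score breakage with and without it, since the evidence that it leaves breakage unchanged is limited even in the mutant.

Pyridoxal phosphate will serve only as a rescue control, because in the mutant it suppresses sugar-induced breakage along with resistance.

If no spindles survive, the protocol will stand. Otherwise, we will adopt tyrosine provided that spindle retention falls and breakage stays similar.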